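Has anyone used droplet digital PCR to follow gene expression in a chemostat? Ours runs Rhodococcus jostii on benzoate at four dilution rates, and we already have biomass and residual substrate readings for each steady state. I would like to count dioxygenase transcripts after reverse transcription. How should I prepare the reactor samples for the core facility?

Droplet counts reflect only the RNA that survives extraction, and waxy Rhodococcus cells release it intact most reliably with plenty of lysozyme. Incubate roughly 10 mg of drained cells in 100 µL of 40 mg/mL enzyme, without detergent, for one hour at 37 °C. Follow with a silica kit's lysis buffer and column, then DNase. Milling with steel beads or following lysozyme with TRIzol mostly fails, whichever instrument does the counting. Transcript stability during that hour is unverified, so check small differences between dilution rates against samples stabilized on withdrawal.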